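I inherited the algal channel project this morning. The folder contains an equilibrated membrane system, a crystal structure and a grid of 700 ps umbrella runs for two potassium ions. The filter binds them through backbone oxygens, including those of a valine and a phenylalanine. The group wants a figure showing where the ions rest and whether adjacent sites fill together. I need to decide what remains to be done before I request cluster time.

I could simply merge the windows, but that assumes the valine and phenylalanine side chains have equilibrated. Even facing outward, they could steer the coordinating oxygens, and sporadic flips might flatten a real two-ion well. I don't know whether that happens here, so I'll plot the filter's torsions per window. If one is sluggish, my request must cover a complete ion grid for each rotamer, restrained throughout and analyzed alone. It must also cover torsional profiles with the filter's occupancy fixed at each value, so I can say which conformation each loading prefers.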